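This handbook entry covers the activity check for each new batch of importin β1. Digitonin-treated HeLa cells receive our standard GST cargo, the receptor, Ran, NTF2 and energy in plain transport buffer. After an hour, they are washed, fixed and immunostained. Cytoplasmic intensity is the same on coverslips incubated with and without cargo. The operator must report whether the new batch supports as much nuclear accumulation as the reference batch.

The cytoplasm is no brighter with cargo than without it. A blocker such as 0.01% Triton X-100 helps when cargo adheres to cytoplasmic remnants and makes import look weak, but here there is nothing to suppress.

1. Keep the buffer free of detergent, because an additive would require validation and bring no benefit.
2. Run both batches together, including reactions lacking receptor or energy, to establish that accumulation is active transport.
3. Compare nuclear intensities in at least 30 cells per condition, holding microscope settings constant so that differences reflect the receptor.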